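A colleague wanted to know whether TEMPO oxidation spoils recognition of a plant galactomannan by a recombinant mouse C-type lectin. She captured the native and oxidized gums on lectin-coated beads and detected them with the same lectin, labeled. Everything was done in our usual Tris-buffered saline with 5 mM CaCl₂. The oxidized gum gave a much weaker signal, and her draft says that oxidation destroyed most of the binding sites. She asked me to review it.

Most people would first repeat the assay in the same buffer, but that would reproduce any handicap the buffer imposes. With human mannan-binding lectin, 5 mM calcium can understate binding to carboxylated mannan, and 30 mM or more can restore part of it. This happens even when calcium vastly exceeds the carboxylates. Local calcium association, charge screening or a conformational change may be responsible. The evidence covers one pair, and some lectins seem largely indifferent to oxidation, so she needs to test hers.

1. Prepare 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4, with 5, 30 and 100 mM CaCl₂. Hold each level through capture, washing and detection.
2. Dilute both gums twofold from 100 ng/mL in every buffer, adjusting the range until both give unsaturated signals.
3. Include blanks at each level, and confirm that EDTA in excess of calcium abolishes binding.
4. Calculate R, the oxidized concentration divided by the native concentration giving the same unsaturated, blank-corrected signal. If R falls as calcium rises while the native curve stays put, the buffer accounts for part of the deficit.
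5. Compare the gums at the lowest calcium level where R plateaus, adding levels if needed. Report every level, since there is no general correction factor.
6. Compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl, which matches its ionic strength. Equal recovery suggests general charge screening.

Only the gap left at the plateau is a loss that calcium cannot reverse. Before blaming chain breakage, she should check molar mass by size-exclusion chromatography with light scattering. Several degrees of oxidation would show whether the loss tracks the modification. Even then, a sandwich signal combines capture and detection, so it cannot count destroyed sites. Any claim about living mice also needs a measurement near 1.2 mM free calcium.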